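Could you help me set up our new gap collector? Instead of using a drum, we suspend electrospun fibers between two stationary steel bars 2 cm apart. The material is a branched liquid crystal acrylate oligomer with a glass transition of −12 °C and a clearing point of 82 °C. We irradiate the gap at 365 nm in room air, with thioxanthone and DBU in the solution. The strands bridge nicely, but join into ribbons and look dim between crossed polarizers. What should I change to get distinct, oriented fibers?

Try warming the place where the fibers land. Chilled bars might seem the natural way to stop ribbons forming, but your strands stay soft until they crosslink, on bars just as on a drum. Warmth probably speeds propagation, frees reactive ends to move and weakens oxygen inhibition, and this can outweigh the faster flow.

1. Aim an infrared lamp at the gap and bring the collection zone to about 50 °C, leaving the chamber near 26 °C. Check the temperature at the fibers, since it may differ from that of the bars, and stay below your clearing point.
2. Start with 0.4 W/cm² of UV, 8–16% thioxanthone and 12–20% DBU relative to oligomer mass.
3. Collect from one solution with the heat on and off.
4. Wash both samples in dichloromethane. Then judge shape by electron microscopy and alignment by polarized microscopy, because either can fail alone.

Support for heating is qualitative and limited to one chemistry, so treat 50 °C as a starting point and let your paired samples decide.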